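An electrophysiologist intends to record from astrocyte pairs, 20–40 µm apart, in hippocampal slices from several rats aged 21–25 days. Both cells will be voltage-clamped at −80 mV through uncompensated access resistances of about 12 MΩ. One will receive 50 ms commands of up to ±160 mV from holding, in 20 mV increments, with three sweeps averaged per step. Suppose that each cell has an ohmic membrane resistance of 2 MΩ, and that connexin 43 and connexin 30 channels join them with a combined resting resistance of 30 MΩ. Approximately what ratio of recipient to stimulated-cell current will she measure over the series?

Steps of ±160 mV look large enough to close connexin 43 and connexin 30 channels, which would reduce the ratio at the ends of the series. These channels respond to the voltage across the junction, however, so we first need to find how much of the command reaches it.

In the recipient, current leaves through the 2 MΩ membrane and the 12 MΩ pipette in parallel, which together give 1.71 MΩ. Adding the junction makes this pathway 31.7 MΩ. It lies in parallel with the stimulated cell's own 2 MΩ membrane, giving 1.88 MΩ, so the stimulating pipette sees 13.88 MΩ in total.

A 160 mV command therefore drives about 11.5 nA. Roughly 138 mV is lost across the access resistance, and the stimulated cell moves by only 21.7 mV. About 0.68 nA crosses the junction and shifts the recipient by 1.2 mV, leaving about 20.5 mV across the junction at the largest step.

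Substantial closure of these channels generally needs several tens of millivolts, and near 20 mV the gating is slight and slow, taking hundreds of milliseconds or longer. Very little will occur within 50 ms, so the junction can be treated as a constant 30 MΩ throughout.

Of the current entering the recipient, only 2/(2 + 12), or one seventh, reaches its pipette, while the rest leaves through its membrane. She will record about 98 pA at the largest step and about 12 pA at a 20 mV step, opposite in sign to the current in the stimulated cell. Both currents scale linearly with the command, and averaging sweeps reduces noise without changing their relationship.

The ratio will therefore be about 0.098 nA divided by 11.5 nA, or **roughly 0.0085 (0.85%) in magnitude, essentially constant across the series and for both polarities**.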